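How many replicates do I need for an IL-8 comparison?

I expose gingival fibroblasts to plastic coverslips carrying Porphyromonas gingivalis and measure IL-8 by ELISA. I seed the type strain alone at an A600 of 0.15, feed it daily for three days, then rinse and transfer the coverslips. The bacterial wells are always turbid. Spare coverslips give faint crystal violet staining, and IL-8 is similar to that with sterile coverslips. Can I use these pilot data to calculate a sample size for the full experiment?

Hold off on that calculation, because your fibroblasts may have received almost no biofilm. Turbidity shows growth, while faint staining suggests that little stayed attached. More replicates cannot repair a missing exposure.

Reduce the starting A600 to 0.01 before trying anything heavier. Dense inocula can impair P. gingivalis biofilm formation on bare coverslips. Use a 48-hour culture, washed once in PBS and resuspended in brain heart infusion containing hemin and menadione that has been pre-reduced for 48 hours or longer. Stock volume is 0.01 × final volume ÷ stock A600, so a stock at 1.0 needs 0.3 mL per 30 mL total. Keep your three anaerobic days, renew about three-quarters of the medium each day, and rinse once gently.

Support for this effect is anecdotal, with no known cutoff. Check 0.003, 0.01, 0.03, 0.1 and 0.3 in three independent cultures, choosing by blank-subtracted stain after rinsing. Then repeat the IL-8 pilot with confirmed biofilms. Base your sample size on that pilot's variability and the smallest difference you care about.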